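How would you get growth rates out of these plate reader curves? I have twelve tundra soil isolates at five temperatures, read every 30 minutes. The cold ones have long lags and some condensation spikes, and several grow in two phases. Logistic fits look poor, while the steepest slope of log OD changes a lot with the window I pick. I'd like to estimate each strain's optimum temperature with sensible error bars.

I'd fit a smoothing spline to each well's log OD and take its maximum slope within a fixed OD range. That handles long lags without forcing a logistic shape.

First subtract blanks, flag spikes against a running median of five to seven points, and drop them. Exclude readings near the noise floor, where logs exaggerate error and probably cause much of your window sensitivity. A blank-corrected OD of 0.02 to 0.2 is a reasonable starting range. For two-phase curves, consistently use the first phase and report the second separately. Inspect every fit. A simpler alternative is linear regression across that OD range, covering at least two doublings, which naturally gives cold cultures longer windows.

Then fit rate against temperature with the Rosso cardinal temperature model, using rTPC or nls in R. It has four parameters, so five temperatures is thin. Bootstrap whole biological replicates through both steps for 95% intervals, ideally with at least three or four independent runs, and check that changing the OD range barely moves the optimum. A hierarchical fit in brms can stabilize estimates by sharing information across strains.

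If a strain grows fastest at your warmest temperature, report only that its optimum is near or above that. Adding two or three temperatures around and above the peak will help most. To reduce condensation, equilibrate plates beforehand and use an anti-fog lid treatment.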